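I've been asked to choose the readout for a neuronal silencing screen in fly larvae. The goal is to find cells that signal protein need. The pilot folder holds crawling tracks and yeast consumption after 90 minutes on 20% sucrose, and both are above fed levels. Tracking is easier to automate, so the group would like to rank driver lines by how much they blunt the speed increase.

Ranking by speed could hand me thirst neurons. That much sucrose pulls water from larvae, so they drink about twice as much, and plain water restores their crawling while they still lack protein. Their yeast appetite therefore doesn't validate speed as my readout.

Before ordering lines, I'll compare fed larvae, larvae left on sucrose, and larvae moved from sucrose to water for 15 minutes, testing speed and yeast intake separately. If water resets speed while yeast intake stays high, I'll build the screen around feeding, even though it takes longer.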